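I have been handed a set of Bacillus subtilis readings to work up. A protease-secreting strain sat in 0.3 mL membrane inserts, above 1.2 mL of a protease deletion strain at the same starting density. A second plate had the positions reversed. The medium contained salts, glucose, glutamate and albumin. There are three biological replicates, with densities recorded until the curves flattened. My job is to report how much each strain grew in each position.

These curves come from two populations feeding on one connected pool of nutrients. If albumin were the sole nitrogen source, both would depend on protease, and the first layout's 80% non-producers could halt growth. But this medium contains glutamate, which either strain uses directly, so I have no reason to expect that collapse.

I will subtract blanks, divide plateau density by starting density, and report the mean and spread for each strain and position. Findings on shared enzymes vary among labs, but the curves in hand will let me confirm that both strains grew.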